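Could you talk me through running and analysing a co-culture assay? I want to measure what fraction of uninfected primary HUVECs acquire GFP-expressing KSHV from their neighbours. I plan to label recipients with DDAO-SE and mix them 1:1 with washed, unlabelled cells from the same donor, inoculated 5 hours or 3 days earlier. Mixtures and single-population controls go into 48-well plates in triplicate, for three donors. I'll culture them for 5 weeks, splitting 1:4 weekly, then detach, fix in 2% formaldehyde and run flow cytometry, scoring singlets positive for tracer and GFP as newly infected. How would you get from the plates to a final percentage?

Let's start with what identifies a recipient at the end. DDAO-SE labels cellular proteins once, and its signal halves with each division. Regrowing after weekly 1:4 splits takes about two doublings a week, so five weeks means roughly eight to ten doublings, or a 250- to 1,000-fold dilution before we count protein turnover. A tolerable stain usually starts only around a hundred to a thousand times above background, so most recipients will become indistinguishable from unlabelled cells.

A newly infected recipient will then look GFP-positive and tracer-negative, just like an originally inoculated cell. Any remaining double positives will be biased towards cells that barely divided. Our labelled-only control would reveal the fading, but no gate or correction could recover the lost identities. As planned, we would get a misleadingly low or undefined percentage.

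We should instead harvest after roughly two to four days, confirming that labelled-only cells remain clearly separated. If five weeks is essential, we need a heritable recipient marker, such as an integrated far-red fluorescent protein. That endpoint would also reflect differential growth and episome loss, so it would measure infected descendants rather than transmission events.

With either repair, we gate intact singlets, set the recipient gate using inoculated-only cells, and set the GFP gate using recipient-only cells. Our percentage is 100 times the marker-positive, GFP-positive count divided by all marker-positive cells, less the recipient-only background. We average the triplicates within each donor and report the three donor values separately for the 5-hour and 3-day inoculations.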